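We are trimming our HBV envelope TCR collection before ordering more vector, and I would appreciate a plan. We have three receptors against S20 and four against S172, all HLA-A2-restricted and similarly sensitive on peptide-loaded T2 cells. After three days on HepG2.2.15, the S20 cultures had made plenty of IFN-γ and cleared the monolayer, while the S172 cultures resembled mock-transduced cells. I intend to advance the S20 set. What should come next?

A cell line can reveal responses to one epitope and miss another from the same protein. S172 TCRs can ignore HepG2.2.15 yet recognize other envelope-expressing cells, so keep your four. Your T2 assay bypassed processing, and your S20 result validates only S20.

1. Retest all seven on high-envelope HepG2-SML and on HLA-A2-expressing HeLa transfected with full-length, epitope-matched S. This matters most, because it varies both antigen supply and background. Include HepG2.2.15 and antigen-negative counterparts.
2. Dilute TCR-positive effectors from 1:1 to 1:50, reading hepatoma cultures at 72 hours. Measure viability alongside IFN-γ, since killing can accompany weak secretion.
3. Abandon an S172 nonresponder only where another S172 receptor responds specifically. If none responds, increase expression and try another background. Exclude anything reacting to antigen-negative cells.
4. Rank each epitope's survivors functionally, including in purified, transduced CD4 cells, and confirm finalists on infected HLA-A2-expressing HepaRG.

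The evidence involves very few receptors. Scarce envelope plus modest avidity is plausible, but background may matter. You can check by titrating S within one line, then comparing backgrounds at matched S and HLA-A2 levels.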